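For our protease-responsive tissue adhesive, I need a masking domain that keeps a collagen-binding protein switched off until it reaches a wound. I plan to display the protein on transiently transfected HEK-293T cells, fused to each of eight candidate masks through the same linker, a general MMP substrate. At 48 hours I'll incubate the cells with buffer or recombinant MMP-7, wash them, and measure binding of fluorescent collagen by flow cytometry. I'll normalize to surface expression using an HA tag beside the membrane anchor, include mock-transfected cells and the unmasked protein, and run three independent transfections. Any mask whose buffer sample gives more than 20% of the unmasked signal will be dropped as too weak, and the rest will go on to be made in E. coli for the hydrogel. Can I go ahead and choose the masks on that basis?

Your cutoff treats the buffer sample as fully masked protein, so think about what that protein has been through before you add buffer. It has passed through the secretory pathway and sat on living cells during a two-day culture, probably in serum, carrying a linker designed to be cut by many proteases. HEK-293T cells have surface metalloproteases of their own, including ADAMs, which can cut some MMP substrates, though results differ between labs on how much these cells cleave such linkers. Leaving out MMP-7 doesn't establish that the linker is intact.

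If a fraction has already been cut and has lost its mask, it will bind collagen like the unmasked control. An excellent mask on a population that is a quarter cleaved could then fail your 20% rule. You would discard it for something that happened in the culture and might never happen to protein made in E. coli.

Your controls deal well with other problems. Mock cells reveal collagen sticking to the cells themselves, HA corrects for differences in display, and three transfections cover variation between runs. But HA sits beside the anchor and stays there whether or not the mask is present, and background cleavage could repeat nicely all three times. Sharing a linker doesn't make the problem cancel either, because each mask may expose it differently and your threshold is measured against unmasked protein. Nor does the MMP-7 sample settle it, since a weak mask and a partly removed strong mask would both give a high baseline that rises on digestion.

I can't say how much cleavage you will get, but I am fairly sure this design couldn't distinguish it from weak masking. A low buffer signal that recovers with MMP-7 is encouraging. It is the rejections that I wouldn't trust.

So run the screen, but give each mask a partner construct with a noncleavable linker of the same length and similar flexibility, and apply the 20% cutoff to that version. Then take forward the masks that pass and whose cleavable versions bind collagen well after MMP-7.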